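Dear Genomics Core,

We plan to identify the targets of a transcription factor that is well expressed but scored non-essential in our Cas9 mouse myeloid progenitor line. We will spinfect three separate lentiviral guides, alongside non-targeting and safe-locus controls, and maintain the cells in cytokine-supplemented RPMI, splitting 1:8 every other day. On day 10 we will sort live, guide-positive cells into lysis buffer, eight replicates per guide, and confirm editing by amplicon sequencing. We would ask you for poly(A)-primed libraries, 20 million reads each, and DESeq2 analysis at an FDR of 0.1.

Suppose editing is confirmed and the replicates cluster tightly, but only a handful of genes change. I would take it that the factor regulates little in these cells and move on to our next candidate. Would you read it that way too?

A short gene list could reflect an insensitive measurement, so I would start there. Eight tight replicates per guide, 20 million reads and an FDR of 0.1 should reveal modest changes in reasonably expressed genes. Poly(A) priming misses some transcripts, but is unlikely to hide a broad programme. The safe-locus and non-targeting controls account for cutting and infection, so those do not trouble me either.

Could edited cells still contain working protein? In-frame alleles or exon skipping can preserve function, although three separate guides make a shared escape less likely, and the amplicons will show the frameshift fraction. Overgrowth by cells that escaped knockout is also possible, but the non-essential score argues against strong selection, and genotyping at harvest should expose it.

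What concerns me more is the history of the cells. Splitting 1:8 every other day implies roughly fifteen doublings by day 10. The knockouts may have spent about a week without the factor, with time to adjust in ways the controls never needed to. A related factor could occupy the vacant sites, or feedback could restore target expression, without much change in the compensating genes' own transcripts. You would then be measuring loss of the factor plus the response that offsets it. Tight clustering cannot exclude this, because compensation can be highly reproducible. Being well expressed yet dispensable fits a buffered regulator just as well as an idle one.

I would therefore read the result only as showing that sustained disruption changes little under these culture conditions. Before dropping the candidate, I would add one experiment: remove the protein acutely with a degron, with depletion verified, and measure nascent transcription within a few hours. A second quiet result would make moving on reasonable, though immediate redundancy would remain possible. I cannot say that compensation is the likeliest explanation, but I am fairly confident that relying on day 10 alone risks discarding a factor with real targets.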